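A cell membrane is about ten nanometres thick, while the laser focus used to follow its fluorescent receptors is some two hundred times deeper. Receptors moving just inside the cell therefore contribute to the signal. Unless the analysis gives them a term of their own, they are counted as surface receptors.

Microbiologists meet similar trouble in flow chambers. The gentle current that feeds a biofilm leaves loose cells lying on the glass, where they take up stain and pass for attached growth until a faster flush clears them. Neither measurement can, unaided, tell membership from proximity.

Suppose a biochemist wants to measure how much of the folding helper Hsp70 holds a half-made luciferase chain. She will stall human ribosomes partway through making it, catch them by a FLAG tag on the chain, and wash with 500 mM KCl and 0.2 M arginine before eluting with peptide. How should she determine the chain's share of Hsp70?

Her tag retrieves a small chain with an enormous ribosome attached, and a bulk assay assigns everything retrieved to the object of interest. The purified particle is her overdeep focus, and ribosome-bound Hsp70 her settled cells. The total could overstate chain binding, possibly by the entire amount.

A harder flush, however, is no answer here. Her wash can already strip away the small ribosomal subunit, which probably creates binding sites. The remaining Hsp70, roughly one per five ribosomes, appears to hold an uncovered protein, eL24, far from the chain's exit. The evidence is narrow, so she should locate hers before calling it the survivor of a larger pool.

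She should quantify both subunits by mass spectrometry and compare several chain lengths, since real binding should generally change as the chain grows and folds. After exchange into arginine-free HEPES with 100 mM KCl and magnesium, she can fix neighbours together with the crosslinker DSBU, at 1 mM for an hour at 25 °C, and identify the pairs. Length-dependent amounts with direct links to the chain would support the binding she wants to measure.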